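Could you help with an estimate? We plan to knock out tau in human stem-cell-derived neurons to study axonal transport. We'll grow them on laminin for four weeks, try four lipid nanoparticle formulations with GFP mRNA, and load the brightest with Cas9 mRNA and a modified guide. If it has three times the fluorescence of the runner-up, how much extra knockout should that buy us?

Your estimate would carry a measurement made with one cargo over to another. A carrier's performance belongs partly to what it carries, so when the load changes, candidates can gain or lose unequally and trade places.

GFP asks a particle to deliver one short transcript. Your knockout needs a much longer transcript and a small guide working in the same cell, and formulations probably differ in how they package, protect or release these. You could discard your best editor and end up measuring transport in neurons that mostly still make tau.

So I can't promise any extra knockout. In human neurons, a formulation several times brighter with GFP can edit substantially worse than a dim one. The evidence is too thin to say how often, which leaves both the direction and size of your difference unknown.

Keep the dimmer candidates, and load each with Cas9 mRNA and your tau guide at 1:1 by mass. Start at 125 ng total RNA per 20,000 cells in 100 µL, add a lower dose, and run at least three wells each. Sequence at about two weeks, since indels accumulate slowly in neurons. Choose on mean indel fraction and viability, and confirm with fresh particles and a new differentiation before ordering in bulk.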